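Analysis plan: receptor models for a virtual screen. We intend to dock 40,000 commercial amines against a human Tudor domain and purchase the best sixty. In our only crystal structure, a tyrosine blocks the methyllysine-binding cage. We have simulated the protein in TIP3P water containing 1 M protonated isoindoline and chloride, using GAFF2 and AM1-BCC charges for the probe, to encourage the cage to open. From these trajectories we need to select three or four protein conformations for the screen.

Receptor selection will wait until we know that the probe was dispersed. Protonated isoindoline can π-stack in this model despite its charge, probably helped by counterions, which shorten the Debye length to about 3 Å. Stacks deplete the free probe, so clustering the existing frames directly could miss the open conformations that the screen requires.

1. We will treat the current runs as a pilot and calculate ring-centre radial distribution functions and probe cluster sizes. A strong peak at 3.5–6 Å with persistent stacks will count as aggregation. If mixing is already even, we will skip to step 5.

2. Otherwise, each probe will receive an uncharged dummy atom held at its aromatic ring centre. Dummy pairs will interact through U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], with Rmin = 12 Å and ε = 0.0001 kcal/mol. The Amber parameter file takes Rmin/2, or 6 Å. This blocks stacking while leaving distant pairs essentially unaffected.

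3. We will zero the dummy's Lennard-Jones terms with all other atom types using ParmEd's changeLJPair, since default combining rules would make it repel water and cage residues.

4. We will rerun and require that the stacking peak vanishes and the distribution levels off near one. This check matters because support for the parameters is limited to one probe and force field.

5. Production will start with ten 20 ns replicas, discarding the first 10 ns of each, or more if mixing takes longer. A separate set will use neutral pyrimidine, which may favour different conformations.

6. We will cluster on cage side-chain RMSD, including minor clusters because closed states usually dominate. Pocket volume, cross-cage distance and visual inspection will identify open candidates.

7. Candidates will enter the screen if known ligands dock within 2 Å RMSD of their reference poses.

We will draw no conclusions about multiple occupancy, since the repulsion can stop probes from sharing the cage.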